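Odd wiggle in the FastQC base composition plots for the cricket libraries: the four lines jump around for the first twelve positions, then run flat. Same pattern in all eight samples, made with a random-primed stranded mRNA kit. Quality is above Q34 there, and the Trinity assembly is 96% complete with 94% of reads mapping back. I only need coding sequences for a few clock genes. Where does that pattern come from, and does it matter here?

That wiggle is the normal signature of random priming, and it doesn't matter for your purpose. Random hexamers don't prime all sequences equally well, so reads start more often at certain motifs, which skews the composition of the first twelve or so positions. FastQC flags this in nearly all libraries made this way.

The bases themselves are overwhelmingly real transcript sequence, so there is no need to crop them or reassemble. Cropping would only shorten the reads without changing where they started, and 96% completeness with 94% mapping shows the assembly is in good shape.

To get your clock genes, search the assembly with tblastn, using proteins from Gryllus bimaculatus or another insect and an E-value cutoff around 1e-10. Predict the coding regions with TransDecoder and confirm each by a reciprocal BLAST search, since related proteins such as Clock and Cycle can pick each other up. Include monarch or honeybee queries too, because Drosophila lacks the vertebrate-like cryptochrome 2 that crickets have.

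For each candidate, check for start and stop codons, a length similar to its orthologues and continuous read coverage, and compare the Trinity isoforms before choosing one. If a gene comes out in pieces, low expression in your tissue or at your sampling time is the likely reason, and RT-PCR from head RNA can bridge the gap.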